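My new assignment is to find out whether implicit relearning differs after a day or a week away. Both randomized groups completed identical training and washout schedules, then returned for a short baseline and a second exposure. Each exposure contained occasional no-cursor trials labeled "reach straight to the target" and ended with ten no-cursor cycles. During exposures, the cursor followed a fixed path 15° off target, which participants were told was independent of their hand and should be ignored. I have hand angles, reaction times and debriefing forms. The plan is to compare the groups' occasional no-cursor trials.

My first thought is whether these trials require anyone to change strategy. With an ordinary rotation, people aim off target to score hits, and some of that aim can persist when they are told to reach straight. If one group remembered its strategy better, its probes would look like stronger implicit relearning.

Here, though, the cursor's direction was fixed and everyone knew it. Aiming elsewhere would achieve nothing, and the task was to reach at the target with or without a cursor. There is no strategy to drop, so I can use the planned comparison.

First, I will sign hand angles so that movement opposite the cursor offset is positive, and subtract each person's original baseline bias for each target.

Second, I will do the routine quality checks. Reaction times should stay steady, and the forms should show no deliberate re-aiming. I will also confirm that hand angles in the return baseline are near zero, since leftover adaptation would give a head start.

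Third, I will define early and late windows before viewing the group curves, making sure that each contains several no-cursor trials. Each participant will contribute one mean per window.

Fourth, I will compare the day and week groups with two-sided tests and confidence intervals, then run a cluster permutation test across the full curves. Early estimates can be noisy, so a wide interval there will leave that part of the question open.

Fifth, I will check that the closing aftereffects approach late-learning levels and were preceded by similar pauses. Even a minute's wait can cost about a quarter of the adaptation.

Washout feedback can reduce later adaptation, and I would need a first-exposure control with matched practice to claim that prior exposure itself weakens relearning. My question concerns the delay between two exposures, however, and both groups received the same washout. I can run the analysis on the data I already have.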